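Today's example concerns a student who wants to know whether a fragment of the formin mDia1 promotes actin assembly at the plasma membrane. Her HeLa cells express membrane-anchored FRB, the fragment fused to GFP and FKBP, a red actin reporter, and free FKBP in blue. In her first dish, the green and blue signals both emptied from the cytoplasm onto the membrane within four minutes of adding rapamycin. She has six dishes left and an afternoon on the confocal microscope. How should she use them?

She should use them for ordinary recruitment with rapamycin alone. Let us see why that is safe.

Rapamycin can join FKBP to FRB only when diffusion brings them together. Some proteins, such as full-length DAAM1, appear to be held so firmly by actin that little reaches the anchor even in an hour. You recognize that problem when free FKBP moves and the fusion stays behind. You would then release the protein with a short pulse of latrunculin A alongside rapamycin, and wash out the latrunculin to watch actin regrow.

But remember her first dish. The fragment arrived within minutes, just as free FKBP did. Nothing is holding it back, and dismantling actin would only disturb the cells she wants to study.

So, first, she records a few minutes of baseline in every channel. Second, she adds 1 µM rapamycin in warm medium and leaves it on. Third, she images straight away, about once a minute for tens of minutes, confirming that the fragment moves in each cell she analyzes. Fourth, she treats matching dishes with solvent alone, to see what handling and illumination do to actin.

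Fifth, she measures. She takes the outer 1 µm of each cell as the membrane and divides its mean intensity by the mean cytoplasmic intensity, for both the fragment and actin, at every time point. Sixth, she plots the two regions separately, because a dimming cytoplasm raises that ratio even when the edge gains nothing.

If edge actin rises after recruitment and stays level with solvent, she has evidence that bringing the fragment to the membrane promotes assembly there. To argue that the fragment polymerizes the actin itself, she will need further tests, such as recruiting an assembly-defective version on another afternoon.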